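Cells under stress can lose the signal by which we recognise them. In cultures infected with a fluorescent reporter virus that fuses cells, some dying cells go dark while remaining attached. Counting by fluorescence calls these advanced infections uninfected, although their clustered nuclei are still visible.

In cultured mouse inner ears, high cisplatin doses nearly erase a hair cell marker, probably by blocking protein synthesis. The cells remain, but a marker count reports them dead. Both counts confuse invisibility with absence.

**Exercise.**

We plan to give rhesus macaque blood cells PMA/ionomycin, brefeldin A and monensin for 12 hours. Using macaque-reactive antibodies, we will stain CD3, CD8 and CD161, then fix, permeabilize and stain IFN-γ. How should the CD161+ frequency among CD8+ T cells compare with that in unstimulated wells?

**Solution.** The identifying label must last through a harsh treatment, and any cell that loses it will be misfiled. CD161 is as exposed as the fluorescence or the hair cell marker. Suspect a lower frequency, easily mistaken for death of the subset.

In human cells, this stimulation reduces surface CD161, apparently by internalization, and clone DX12 recovers at least some after permeabilization. That offers a remedy unavailable in the other cases, although macaques need their own check. Split stimulated and unstimulated samples, adding anti-CD161 either before fixation or with anti-IFN-γ after permeabilization, for 30 minutes at 4°C. Adopt the later staining if unstimulated results agree and it brings the stimulated-to-unstimulated frequency ratio closer to one.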